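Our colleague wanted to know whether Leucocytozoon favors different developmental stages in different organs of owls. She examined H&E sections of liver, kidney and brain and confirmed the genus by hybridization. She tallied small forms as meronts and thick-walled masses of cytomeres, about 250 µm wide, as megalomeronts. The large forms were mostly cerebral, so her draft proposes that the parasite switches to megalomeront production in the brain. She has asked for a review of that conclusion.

The conclusion depends on each large mass being one parasite, which has not yet been shown. Ordinary meronts packed into a vessel can have the same size, wall and cytomeres. Each such mistake adds a false megalomeront and removes many meronts from the tally, which could create the entire organ difference. Hybridization cannot separate the two stages.

She should return to the blocks and test whether the walls are vascular.

1. Cut adjacent 2 µm sections for H&E, hybridization and alpha-smooth muscle actin. Search extra levels for a central body, the greatly enlarged host nucleus. Use separate genus probes if Haemoproteus may be present, because its megalomeronts lack that body.

2. Retrieve in pH 6 citrate at 97 °C for 20 minutes, then apply clone 1A4 at 1:500 for 30 minutes. Adjust the dilution against normal vessels on the slide, and look for labeled muscle or pericytes in or just around each wall.

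3. Check the inner surface for flat to cuboidal host cells, which may hold tiny probe-positive parasites.

4. Seek erythrocytes within intact walls, branching protrusions and links to infected capillaries.

5. Look for indistinct, grape-like meronts with their own cytomeres, typically pale peripherally and dark centrally.

Several findings must agree, since capsules can contain actin-positive myofibroblasts and torn megalomeronts can take in blood. Masses with both labeling and vascular anatomy become intravascular meront clusters, with cluster diameters and any occlusion, gliosis or inflammation recorded. Those occupying one enlarged cell with a central body remain megalomeronts. All others are of undetermined stage.

She can then compare organs with these categories kept apart. If the cerebral masses prove to be clusters, they show meronts accumulating in vessels and give no support to a stage switch. Evidence for these criteria is sparse, so she should document each decision at several levels.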